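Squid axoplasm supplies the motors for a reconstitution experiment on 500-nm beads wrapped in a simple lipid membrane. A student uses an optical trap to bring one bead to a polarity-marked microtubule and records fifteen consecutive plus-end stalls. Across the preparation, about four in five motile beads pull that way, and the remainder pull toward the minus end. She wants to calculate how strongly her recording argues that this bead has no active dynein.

Begin with geometry. Only about a tenth of the surface lies within a motor's reach of the microtubule. If the bead stays in one orientation, as engaged motors and the coverslip probably make it do, every stall draws on that same region. Fifteen stalls therefore amount to roughly one draw.

A new draw requires a new orientation. She must lift the bead clear, turn the trap off briefly to let it tumble, retrap it, and record on the same microtubule.

Let p be the probability that a bead with both motors pulls plus-ward in an active placement. For similar beads and n independent placements, all are plus-ward with probability pⁿ and all minus-ward with probability (1−p)ⁿ. One motor thus stays hidden with probability pⁿ + (1−p)ⁿ.

Taking p = 0.8 as a starting estimate and counting stalls gives a misleading 0.8¹⁵, under 4%. Her real n is 1, so a mixed bead would produce her result about 80% of the time. Getting below 5% takes fourteen active placements, while clear minus-end stalls in any of them establish both motors.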